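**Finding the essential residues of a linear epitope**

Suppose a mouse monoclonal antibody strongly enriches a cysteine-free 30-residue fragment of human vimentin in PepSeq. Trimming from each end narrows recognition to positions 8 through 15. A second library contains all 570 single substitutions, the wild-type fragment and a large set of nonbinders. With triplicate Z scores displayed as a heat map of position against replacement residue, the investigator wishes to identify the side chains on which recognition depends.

Read the flanks first, because they show how much the signal changes while the epitope stays intact. Treating them as neutral leads to false contacts.

Expect the cysteine row to be depressed along the whole peptide. Although a single thiol might seem to offer stronger capture through dimerisation, the usual outcome in this assay is reduced enrichment. Expect the other rows to be patchy, with sizeable gains and losses that follow no consistent amino acid pattern.

To quantify both effects, group variants at positions 1 to 7 and 16 to 30 by replacement residue. Take the median cysteine-variant Z divided by wild-type Z as the penalty estimate, and use the spread of the remaining variants to gauge context effects. This check matters because the cysteine pattern is supported by few antibodies and is not established under reducing conditions.

Next, seek columns in which most substitutions eliminate binding. Mean Z below 5 for at least 12 of the 19 is a workable criterion. Verify that these columns lie between positions 8 and 15, and never assign a contact from a weak cysteine cell alone.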